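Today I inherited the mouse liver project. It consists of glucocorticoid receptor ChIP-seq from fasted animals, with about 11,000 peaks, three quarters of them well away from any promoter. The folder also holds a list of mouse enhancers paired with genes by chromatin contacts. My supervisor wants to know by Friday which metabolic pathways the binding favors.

Proximity will miss targets that enhancers reach across other genes, but the contact list is too patchy to use as a filter. I'll follow its links for peaks over 5 kb from a start site, leaving enhancer widths as supplied. Every other peak, including each unlinked distal one, goes to the nearest start site, since dropping those would waste real signal. Then I'll test pathways, adjusting for each gene's assigned sequence length. Support for this comes from human data, so I'll check whether it recovers the receptor's annotated processes better than proximity alone.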